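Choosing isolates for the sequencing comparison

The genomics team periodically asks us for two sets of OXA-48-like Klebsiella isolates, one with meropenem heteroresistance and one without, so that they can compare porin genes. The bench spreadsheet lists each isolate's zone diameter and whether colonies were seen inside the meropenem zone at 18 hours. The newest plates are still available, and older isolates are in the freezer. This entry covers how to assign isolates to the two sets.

1. Relabel clear 18-hour zones as undetermined, because late-appearing colonies could put positives in your negative set.
2. Reincubate current plates to 40 hours in total, and retest frozen isolates for that long, so slow survivors can show.
3. Incubate a susceptible control and a meropenem–avibactam disk throughout, since clear zones there argue against simple drug decay. Repeat runs whose control zone develops colonies.
4. Assign isolates with same-species colonies at either reading as positive, and those still clear as screen-negative. Confirm both sets by population analysis profiling, because the screen is provisional.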